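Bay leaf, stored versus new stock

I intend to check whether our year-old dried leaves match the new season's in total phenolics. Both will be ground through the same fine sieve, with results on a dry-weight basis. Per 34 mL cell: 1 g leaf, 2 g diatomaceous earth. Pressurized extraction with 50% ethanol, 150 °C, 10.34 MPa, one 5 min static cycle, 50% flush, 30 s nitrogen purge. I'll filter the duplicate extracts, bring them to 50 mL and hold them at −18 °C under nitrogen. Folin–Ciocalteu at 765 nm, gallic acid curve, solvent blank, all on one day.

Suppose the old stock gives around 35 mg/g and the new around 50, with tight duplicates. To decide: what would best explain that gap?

I am looking at a gap of 15 mg/g, or 30% of the new stock's value, so I need something that treats the two lots quite differently. Moisture is accounted for, the sieve is the same, and the extracts share their storage conditions and calibration.

Could a single five-minute cycle simply extract the old leaves less well? It may not be exhaustive, but a shared shortfall cancels in the comparison. If the lots were really equal, recovery from the old one would have to be only 70% of that from the new. With fine powder in 50% ethanol at 150 °C, I doubt that physical access could differ so much. Phenolics that have oxidized and become bound during storage might stay behind, but that is a real loss of extractable phenolics.

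I also have to remember that Folin–Ciocalteu measures reducing capacity, so ascorbate and browning products formed in the hot cell can contribute. They would have to supply an extra 15 mg/g of gallic acid equivalents in the new lot alone. I would roughly expect a few mg/g of ascorbate at most in dried leaves, and both lots get the same brief heating. These contributions could alter the gap a little, but are unlikely to create it in such a phenolic-rich leaf.

My best explanation is that the old stock really contains about 30% less extractable phenolic material, so the lots do not match. Oxidation and polymerization over a year of storage are a plausible cause, although these are also different harvests, and I cannot say how much of the difference was present from the start. For the stock check, I would accept the result and allow roughly 1.4 times as much old leaf for the same phenolic yield.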